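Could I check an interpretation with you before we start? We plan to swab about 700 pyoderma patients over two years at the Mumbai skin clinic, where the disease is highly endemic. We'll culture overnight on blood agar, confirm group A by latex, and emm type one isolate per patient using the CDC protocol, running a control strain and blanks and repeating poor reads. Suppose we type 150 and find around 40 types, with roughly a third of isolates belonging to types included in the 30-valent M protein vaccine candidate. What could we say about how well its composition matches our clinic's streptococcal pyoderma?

Let's put the numbers up first. We have about 50 vaccine-type isolates out of 150, giving a 95% interval of roughly 26 to 41%. Forty types means fewer than four isolates per type on average, so we can't rank the rare ones and will have missed some. The pooled fraction doesn't require us to find every type, however.

Now suppose some patients carry several strains and our single colony misses one. If picking is unrelated to vaccine membership, we still get a fair sample. To stress that, let's assume one patient in five has a second strain. Among our 100 patients with a non-vaccine isolate, that gives 20 hidden strains, of which about seven would be vaccine types. The share of patients carrying any vaccine type rises from 33% to about 38%. Even if all 20 were vaccine types, we would reach only 47%, and those patients would still carry a non-vaccine strain.

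We should also set 150 isolates against 700 patients, a yield of about 21%. Staphylococcal disease, prior antibiotics and overgrown plates could all contribute. But to lift the true match to even one half, we would need to have missed, say, another 150 streptococcal cases, two thirds of them vaccine types. Nothing about blood agar or group A latex suggests such strong selection by emm type.

So we could say that the vaccine's composition matches our clinic poorly: the population is diverse, and only about a third of pyoderma isolates, roughly 26 to 41%, belong to included types. That describes this clinic over these two years. It doesn't mean 33% efficacy, since antibodies may cross-opsonise some non-vaccine types, and typing alone cannot establish protection against skin infection.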